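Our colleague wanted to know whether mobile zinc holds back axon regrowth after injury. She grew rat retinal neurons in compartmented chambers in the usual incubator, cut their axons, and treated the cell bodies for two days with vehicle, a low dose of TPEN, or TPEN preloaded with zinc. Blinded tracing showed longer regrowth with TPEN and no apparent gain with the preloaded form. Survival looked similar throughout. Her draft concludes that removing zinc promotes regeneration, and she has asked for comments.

The blinding and survival checks are sound, but the experiment does not identify zinc. Copper removal would be expected to leave exactly this pattern if copper were restraining the axons.

It is tempting to dismiss copper because neurons keep Cu(I) so firmly bound. However, once a small amount passes to TPEN, oxygen converts it to Cu(II), which TPEN grips thousands of times more strongly, and the exchange keeps running. This chemistry is known from buffer and should weaken in hypoxia or when free zinc is high, but it must be assumed possible in an ordinary incubator. Preloading does not help distinguish the metals, because a TPEN molecule occupied by slowly dissociating zinc is unavailable to both.

The main revision is one new experiment, with four treatments applied to the same neuronal preparations: vehicle, TPEN, PSP-2, and PSP-2 loaded beforehand with equimolar Cu(I). PSP-2 is a selective Cu(I) chelator, with a log stability constant of 20, that reaches the cell interior. A copper chelator confined to the medium would not be an adequate replacement.

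She should precede this with a two-day survival titration of every compound, the copper complex included, starting TPEN below 1 µM. Doses that fibroblasts tolerate for a few hours are no guarantee for neurons. Any chambers left over can take additional doses or zinc-loaded TPEN. Since chambers yield little material, larger sister cultures could supply samples for inductively coupled plasma mass spectrometry to establish which metals decline.

The conclusion should then follow the outcome. If free PSP-2 improves regrowth and loaded PSP-2 does not, she should write that copper is implicated, while acknowledging that zinc and off-target contributions are not excluded. If TPEN alone helps even though PSP-2 measurably depletes copper, zinc gains support, pending zinc imaging or transporter manipulation to separate it from manganese and iron. If loaded chelators also help, the benefit may not come from metal removal at all.

For now, the draft should claim only that unoccupied TPEN promotes regrowth.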